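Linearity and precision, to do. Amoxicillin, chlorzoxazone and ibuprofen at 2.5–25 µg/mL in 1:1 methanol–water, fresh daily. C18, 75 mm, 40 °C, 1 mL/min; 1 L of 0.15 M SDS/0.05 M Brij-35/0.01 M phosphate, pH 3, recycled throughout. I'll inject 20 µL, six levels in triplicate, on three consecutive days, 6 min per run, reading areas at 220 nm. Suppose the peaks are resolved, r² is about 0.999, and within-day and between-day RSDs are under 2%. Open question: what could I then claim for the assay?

Consider what an amoxicillin molecule goes through, since it is the most fragile of your three. It first waits in methanol and water, where its beta-lactam ring can slowly open. In an unbuffered solution made that day, I would expect little loss over your roughly two-hour sequence, and a loss of several percent would show as falling areas in repeat injections spaced across it. It then spends under six minutes at pH 3 and 40 °C, where degradation takes hours or longer. It should reach the detector essentially intact, as should chlorzoxazone and ibuprofen.

After detection, each molecule returns to the reservoir, so it could contribute to later runs. But 54 injections of 20 µL total only 1.08 mL. Even if all were at 25 µg/mL, you would add just 27 µg of each drug to the litre, giving 0.027 µg/mL, about 1% of your lowest standard. The real figure will be roughly half that, and it arrives as a steady background that the baseline largely removes. The methanol reaches about 0.05%, whereas appreciable retention shifts would need something nearer a percent. Your runs pump only about 324 mL in total, so an injected molecule will probably not even pass through again during them. With the reservoir mixed and covered, recycling is harmless on this scale.

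You could therefore claim that the assay resolves the three drugs and is linear from 2.5 to 25 µg/mL, with repeatability and between-day precision under 2% RSD for fresh standards, using recycled mobile phase over those three days. Report the slopes, intercepts and residuals alongside r², and specify that the precision applies to your instrument and operator. Accuracy in tablets or plasma, selectivity against matrix and degradation products, detection limits and longer storage would each need their own measurements.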